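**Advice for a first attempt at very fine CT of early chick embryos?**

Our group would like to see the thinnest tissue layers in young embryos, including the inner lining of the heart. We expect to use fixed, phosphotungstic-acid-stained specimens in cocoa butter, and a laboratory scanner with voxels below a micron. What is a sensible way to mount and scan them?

The lining you want is a single layer of moist cells, and it will sit near an X-ray source throughout a submicron scan. Under those conditions an unshielded tube can give weaker signal, softer edges and more membrane collapse, probably owing to radiant heat. Alignment software cannot correct tissue that changes shape.

Put the embryo and butter in a 4 mm straw and surround it with three layers of aluminised Mylar, roughly 120 μm combined. The film filters X-rays a little, so fit it before setting the exposure. Start at 40–60 kV with no internal filter, and use reference-scan drift correction too.

Try two spares with and without film, in opposite orders at unchanged settings. Judge by sharpness and signal, since collapse may carry over. If later scans are always poorer, accumulated damage could be masking the benefit.

Expect some shrinkage and collapsed lumens regardless, and get heart shape from confocal imaging before CT preparation. Make wrapping your default unless bare scans match it in both orders.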